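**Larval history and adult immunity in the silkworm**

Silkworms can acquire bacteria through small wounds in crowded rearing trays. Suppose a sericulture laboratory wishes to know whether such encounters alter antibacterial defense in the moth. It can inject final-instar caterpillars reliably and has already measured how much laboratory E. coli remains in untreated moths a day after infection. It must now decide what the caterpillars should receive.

The principal treatment should be a sublethal dose of living bacteria. A killed suspension looks tidier because it cannot infect the moth, yet it risks a misleading negative result. Protection across metamorphosis may require the stimulus to stay in the body. This explanation is tentative and drawn from mosquitoes, so the silkworm design must test it.

Divide the caterpillars among five treatments: no injection, sterile medium, heat-killed E. coli, live tetracycline-sensitive E. coli, and undegradable 1 µm microspheres. Infect moths of equal age with a tetracycline-resistant strain, and plate individual homogenates on tetracycline after 24 hours. Use at least ten moths of each sex per treatment in each of three independent rearings, and allow the treatment effect to differ by sex.

Persistence gains support if only living cells and microspheres reduce the counts. Unchallenged moths should also be examined for residual bacteria on antibiotic-free agar and for raised hemocyte numbers. Either finding points to continuing immune activation across stages. Improved clearance does not by itself imply longer life or resistance to other infections.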